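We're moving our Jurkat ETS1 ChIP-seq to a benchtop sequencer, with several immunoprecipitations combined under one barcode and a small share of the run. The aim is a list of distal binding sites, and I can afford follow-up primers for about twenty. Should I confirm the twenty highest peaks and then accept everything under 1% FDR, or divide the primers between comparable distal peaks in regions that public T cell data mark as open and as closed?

Most people would confirm the highest peaks, but success there says little about the rest. Take your second option. Changing the sequencer still leaves you with shallow, pooled ETS1 data, where around a quarter of significant calls miss a primary CD4+ DNase map. These are overwhelmingly distal and mostly fail qPCR, whereas calls within the map generally hold up.

Classify each peak by direct overlap between its best 250 bp and the map, and plot distal scores for both classes. Spend ten primer pairs on outside peaks from low to high score, and ten on inside peaks with the same scores. Without that matching, you couldn't tell whether a higher threshold would do the same job. Add two negative regions and make two new ChIPs. Require each site's mean input-normalized signal to reach double the negatives' mean.

Raise the threshold if score predicts success in both classes or neither does well. Find another map if outside sites frequently succeed whatever their score. If success is limited to inside sites, accept losing a few real ones and drop the outside class.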